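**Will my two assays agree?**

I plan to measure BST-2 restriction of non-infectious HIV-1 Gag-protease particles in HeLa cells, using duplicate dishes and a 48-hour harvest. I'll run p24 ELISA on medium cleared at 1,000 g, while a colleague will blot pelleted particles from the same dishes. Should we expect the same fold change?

**Best answer.** Not necessarily. Your assay adds up material from more than one route, and such sums exaggerate a route that has nearly stopped. Nitrite does this in dilute benzene-degrading cultures: it can rise with no benzene used, probably from microbes consuming vitamins. Your second route is free capsid, which probably bypasses tethering and could make restriction look mild.

Most p24 from restricted cells may not pellet, so you could see 5–8-fold where your colleague sees 20–40-fold. Reports are mixed, so check by running your ELISA on input, pellet and supernatant after three hours at 23,000 g. Make sure the amounts add up, then compare pelletable fractions between conditions. Meanwhile, call your ratio a probable lower bound on the particle effect.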